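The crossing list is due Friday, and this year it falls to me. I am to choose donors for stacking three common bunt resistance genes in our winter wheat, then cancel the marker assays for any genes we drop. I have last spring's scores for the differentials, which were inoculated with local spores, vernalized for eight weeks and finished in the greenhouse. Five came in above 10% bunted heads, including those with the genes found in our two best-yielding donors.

I should keep those donors and assays until field results decide. Prolonged steady cold plus greenhouse growth can send a line past 10% although its resistance holds outdoors, so cutting now could waste our best parents. I will make provisional crosses that each include a gene that passed, and sow the differentials and checks outside for two autumns, replicated and with the same spores. Only genes repeatedly above 10% there get dropped. Those failing just indoors stay in the stacks, flagged and backed by other effective genes.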